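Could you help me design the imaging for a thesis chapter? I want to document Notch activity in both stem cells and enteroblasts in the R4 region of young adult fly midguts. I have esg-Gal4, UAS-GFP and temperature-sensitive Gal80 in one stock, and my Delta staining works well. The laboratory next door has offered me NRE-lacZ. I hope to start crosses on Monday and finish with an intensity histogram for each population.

Ask for E(spl)mβ-lacZ, even if that delays Monday's crosses. NRE-lacZ is the synthetic Su(H)GBE reporter, which lights up enteroblasts but fails to register the modest Notch activity in stem cells. One of your histograms would be little more than background. In the mβ line, enteroblasts remain bright and stem cells are generally faint but detectable.

**Make three genotypes.** You need your driver stock with the reporter, with the reporter plus Notch RNAi, and with no reporter. Keep the copy number identical in the first two. Raise all three at 18°C, and give the adults up to seven days at 29°C. The reporter-free animals show what staining alone contributes, while the RNAi animals show whether the faint signal requires Notch.

**Assign identities independently.** Label Delta, β-galactosidase and DNA. Within R4, call small Delta-positive cells stem cells, and call neighbouring GFP-positive cells without Delta enteroblasts. Hide the β-galactosidase channel while doing this, because both populations express it.

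**Image for the dim population.** Use a few practice guts to separate stem cells from reporter-free background. Should enteroblasts saturate, collect a second, lower exposure and calibrate the two using cells that are within range in both.

**Build the histograms.** Shrink each three-dimensional mask inward to limit light from adjacent enteroblasts. From each cell's mean, subtract the median for that cell type in reporter-free guts. Show the full distributions alongside the controls, with no positive-or-negative gate.

**Verify the weak signal.** It should all but vanish under Notch RNAi. Expect those guts to contain clusters of stem-like cells and to lack bright enteroblasts. To exclude spillover as the explanation, make sure normal stem cells show staining even when no bright cell adjoins them.

In the chapter, describe the readout as accumulated transcription. Its validation so far is qualitative, so test this workflow on your images and avoid quoting an activity ratio between the populations.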